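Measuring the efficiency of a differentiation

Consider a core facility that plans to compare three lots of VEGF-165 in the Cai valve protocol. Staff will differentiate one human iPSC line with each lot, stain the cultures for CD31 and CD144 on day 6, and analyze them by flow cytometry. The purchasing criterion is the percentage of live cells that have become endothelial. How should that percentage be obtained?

A gate should match the quantity being reported. The day 6 CD31+ CD144+ population from this protocol contains LEPR+ CLDN5− and CLDN5+ fractions, and in human fetal heart LEPR and CLDN5 RNAs mark endocardium and vessels respectively. The double-positive percentage therefore cannot simply be reported as endocardial or valve yield. A worker who needs endocardium should try sorting the LEPR+ CLDN5− fraction and verify it with independent genes.

The facility's criterion, however, is total endothelium. Both fractions count toward that total, whether they are two cell types or one immature population. The standard two-marker measurement is correct, and it proceeds as follows.

1. Set up replicate differentiations for each lot, holding seeding density, other reagents and harvest time constant.
2. Dissociate each culture completely on day 6, so that the suspension represents the whole well.
3. Stain for CD31 and CD144, and add a viability dye. Prepare single-stain controls for compensation and fluorescence-minus-one controls for the boundaries.
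4. Exclude debris, doublets and dead cells. The remaining events form the denominator.
5. Count the CD31+ CD144+ events among them, using the same instrument settings and gates for every lot.
6. Calculate efficiency as 100 × (live single CD31+ CD144+ cells) ÷ (all live single cells). If a sample were to contain 8,000 double-positive cells among 20,000 live single cells, its efficiency would be 40%.
7. Summarize the mean and spread for each lot across the replicates.

Additional subtype antibodies would only divide the numerator into parts that must be added together again. The facility should report the CD31+ CD144+ percentage as endothelial differentiation efficiency and choose its lot on that basis.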